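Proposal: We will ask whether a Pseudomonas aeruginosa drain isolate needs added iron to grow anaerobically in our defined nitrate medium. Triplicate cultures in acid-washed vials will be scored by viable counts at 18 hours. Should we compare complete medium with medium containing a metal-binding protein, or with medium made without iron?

Review: Removing a nutrient that sustains respiration can leave cells too weak to respond to its absence. That probably explains why nitrate-respiring P. aeruginosa can stall without iron while scarcely inducing PrrF or pvdS, although the binding protein calprotectin can induce both. Reports are mixed, and you would need to check induction before making any claim about expression.

Your question, however, concerns only growth. A culture that stalls without added iron gives the same answer whether its starvation genes are on or off. Calprotectin would actually blur that answer, since it also binds zinc, manganese and nickel.

Take the second option. Compare no added iron with 5 µM Fe(II), keep the other metals identical, and count colonies as planned.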